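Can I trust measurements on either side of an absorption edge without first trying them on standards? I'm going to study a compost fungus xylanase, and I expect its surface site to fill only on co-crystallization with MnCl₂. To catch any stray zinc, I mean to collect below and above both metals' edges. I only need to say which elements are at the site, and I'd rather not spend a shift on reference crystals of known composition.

Yes, you can rely on it for naming the elements. An absorption edge is a property of the atom. Across the zinc edge, zinc's anomalous scattering rises sharply while that of manganese hardly changes, and the reverse holds at the manganese edge. You do not need to establish that again for a xylanase.

It is also the right precaution, since sites filled this way can hold zinc that nobody supplied. Manganese-edge data alone could miss it, and a lone map above the zinc edge could make manganese look like zinc.

1. Take a fluorescence spectrum with the beam near 12 keV. This lists the metals in the sample without locating them. If you see only manganese, simply confirm it at its own edge.
2. Otherwise, find the edges with fluorescence scans. Use one crystal to collect at roughly 9.60 and 9.70 keV for zinc and 6.50 and 6.60 keV for manganese. Give any other metal in the spectrum its own pair. Keep the lower energies even if time is short, because the identification comes from the difference.
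3. Use one set of phases and one resolution cutoff for every anomalous difference map.
4. Rescale the peaks, as σ reflects different noise in each map. Start by trying well-ordered sulfurs, with A = f″(S) × site peak / mean sulfur peak. Set f″(S) to 0.4 electrons for the zinc pair and 0.8 for the manganese pair.
5. Compare A across each edge. Should you want occupancies, use q ≈ (A above − A below) / 3.4, although that conversion is untested and the faint sulfur signal makes it approximate.

Skip the reference crystals and spend the shift getting good data from your own. Name a single metal if its edge is the only one with a jump, and call the site mixed if there are jumps at two or more.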